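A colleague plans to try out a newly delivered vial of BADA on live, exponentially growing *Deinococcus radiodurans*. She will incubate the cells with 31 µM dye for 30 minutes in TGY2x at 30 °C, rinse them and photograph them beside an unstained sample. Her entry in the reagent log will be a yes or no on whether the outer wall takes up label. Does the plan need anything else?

The plan is sound as written. This organism, growth phase and pulse do call for a moment's thought, because together they can produce a green outer wall with dark septa. That matters when the pictures are used to count cells, find septa or map growth. Two sisters can pass for one cell, and wall that later expands can go unmeasured. For those purposes, she would add the membrane stain Nile Red.

Her log entry, however, concerns only uptake by the outer wall, which is the surface this pulse labels. A green rim gives the same answer whether it surrounds one cell or two, so revealing the septum would not change what she records.

She should image promptly after rinsing, use identical settings for the stained and unstained samples, and look for a rim clearly brighter than the unstained background. If she sees one, she can enter a yes, regardless of how the interior looks. She should go ahead with BADA alone.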